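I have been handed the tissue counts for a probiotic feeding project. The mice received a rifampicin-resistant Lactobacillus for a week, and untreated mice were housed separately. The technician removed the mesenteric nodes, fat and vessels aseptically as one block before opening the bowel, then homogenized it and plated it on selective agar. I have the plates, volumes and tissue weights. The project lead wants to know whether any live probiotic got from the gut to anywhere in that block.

A hasty report would go wrong if it turned these colonies into a claim about entry into lymphoid tissue. Organisms caught on a node's capsule or in nearby lymphatics grow on agar just as well as those among the lymphocytes, so that claim would need compartment counts from whole stained sections.

But I am being asked about the entire block. A live cell in a mesenteric vessel counts as fully as one in a T-cell zone. The material homogenized matches the question, and ordinary plating answers it.

I will check that the untreated mice gave no comparable growth and confirm the identity of representative colonies. For each mouse, I will multiply the colony count by the dilution factor and by the total homogenate volume divided by the volume plated. That gives colony-forming units per block, which I can also express per gram. Blank plates will be recorded as below the detection limit. The result goes to the lead as viable probiotic recovered from mesenteric nodes and attached tissue, with no sectioning needed.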